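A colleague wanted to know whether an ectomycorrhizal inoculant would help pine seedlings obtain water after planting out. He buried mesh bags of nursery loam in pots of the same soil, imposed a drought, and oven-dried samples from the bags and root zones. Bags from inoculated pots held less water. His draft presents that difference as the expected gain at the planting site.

A bag dries when water crosses its wall, and shrinking loam may partly break that connection. The fungus could simply be overcoming an obstacle absent from the planting site.

He should evaporate saturated, fungus-free cores with and without a central horizontal mesh, recording potentials above and below it at matching heights. With a retention curve, root-zone moisture identifies the upper reading, and the lower readings predict bag moisture. If controls follow the mesh baseline and inoculated bags follow the undivided baseline, he has detected no extra depletion. Bridging by this fungus remains unconfirmed.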